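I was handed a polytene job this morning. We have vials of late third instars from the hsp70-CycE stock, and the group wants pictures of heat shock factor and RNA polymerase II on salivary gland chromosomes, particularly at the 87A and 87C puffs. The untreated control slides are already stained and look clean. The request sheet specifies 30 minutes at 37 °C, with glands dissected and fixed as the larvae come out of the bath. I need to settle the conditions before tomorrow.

Is there any reason to change that temperature? I know this stock is better pulsed at 35 °C when the aim is to have nuclei begin S phase together, 70 to 90 minutes later. In that work, 37 °C delays and spreads out entry, apparently because cells take unequal times to restart general transcription afterward.

But these glands go into fixative as soon as the heating ends. There is no recovery period during which cells could drift apart, and I am not timing replication. What I am photographing is the heat shock response itself, including the loss of polymerase from ordinary genes. A milder treatment could just weaken the contrast we want.

So I will follow the sheet. I will check the bath with a thermometer, hold the larvae at 37 °C for 30 minutes in a humid tube with an air hole, and stagger small batches so that none waits on the bench. I will stain and image them with the settings used for the controls, checking for large puffs at 87A and 87C to confirm the treatment worked.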